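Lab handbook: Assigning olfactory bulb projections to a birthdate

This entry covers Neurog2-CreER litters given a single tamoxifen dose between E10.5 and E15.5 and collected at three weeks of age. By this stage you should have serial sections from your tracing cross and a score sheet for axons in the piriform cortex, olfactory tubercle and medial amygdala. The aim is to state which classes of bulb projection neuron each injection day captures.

Before scoring any class as untagged, complete these steps.

1. Test the reporter where that class is abundantly tagged, using E12.5 for main bulb mitral cells. Failure there makes other blanks uninformative. TRE-tdTomato-sypGFP barely displays these cells, so mixed early populations look purely accessory.
2. Repeat the induction with a reporter at another locus, holding drivers, dose and day constant. Extra animals with the original reporter would only repeat its blind spot.
3. Accept axons traceable to labeled bulb neurons with either reporter, because their absence with the other probably reflects failed detection.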